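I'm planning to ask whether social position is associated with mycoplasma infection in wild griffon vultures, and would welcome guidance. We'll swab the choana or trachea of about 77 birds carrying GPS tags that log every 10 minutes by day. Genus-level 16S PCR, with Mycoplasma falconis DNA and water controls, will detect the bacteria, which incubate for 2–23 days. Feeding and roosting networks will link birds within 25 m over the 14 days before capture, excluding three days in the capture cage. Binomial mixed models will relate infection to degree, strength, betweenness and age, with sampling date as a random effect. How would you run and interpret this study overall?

The 14-day network is shorter than the longest incubation period, so some transmitting contacts will fall outside it. However, your predictors summarise how sociable each bird is, and they need not capture the particular encounter that infected it. For the window to change the answer, birds would have to reshuffle their social ranks substantially from one fortnight to the next. Griffons repeatedly use the same roosts and feeding sites, and a 23-day network would share most of its data with yours. Fourteen days is a reasonable choice, and I would keep it.

Build feeding and roosting networks separately, excluding the cage days as planned, and account for differences in days tracked and in the number of tagged birds available. Standardise degree, strength and betweenness, then fit each in its own model with age and the sampling-date random effect, since these measures are usually correlated. With 77 birds, the rarer of the two infection outcomes will number at most 38, so keep models small. Report odds ratios with confidence intervals, and check significance by permuting infection status within sampling dates.

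A positive coefficient would mean that better-connected birds are more likely to carry Mycoplasma at a given age. An association confined to feeding or roosting would suggest where exposure occurs. Because genus-level PCR detects carriage, which can persist, describe the result as an association with carrying the bacteria. A null result with narrow intervals would argue against a strong social effect, while wide intervals would leave modest effects possible.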